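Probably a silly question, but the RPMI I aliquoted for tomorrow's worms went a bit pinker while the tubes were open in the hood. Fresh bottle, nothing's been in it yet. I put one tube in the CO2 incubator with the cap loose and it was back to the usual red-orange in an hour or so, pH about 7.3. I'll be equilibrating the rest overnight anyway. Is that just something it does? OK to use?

Yes, that's normal, and it's fine to use. RPMI is buffered with bicarbonate, which needs about 5% CO2 above it to hold the right pH. In room air, CO2 escapes, the pH rises and the phenol red turns pinker. Small aliquots shift especially quickly because they have a lot of surface for their volume. Your tube returning to red-orange at pH 7.3 shows that the buffer is working as it should.

For tomorrow:

1. Equilibrate the rest overnight as planned, upright with the caps slightly loose so that gas can exchange.
2. Tighten the caps as you take the tubes out, and bring out only what you need, so the medium stays warm and holds its CO2.
3. Once the worms are in, use vented flasks, loosened caps or lidded plates in the incubator.

A little pinking while you set up is harmless. If you expect to spend more than about half an hour sorting worms in open dishes, work in small batches or add 10 to 25 mM HEPES to the handling medium to steady the pH.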